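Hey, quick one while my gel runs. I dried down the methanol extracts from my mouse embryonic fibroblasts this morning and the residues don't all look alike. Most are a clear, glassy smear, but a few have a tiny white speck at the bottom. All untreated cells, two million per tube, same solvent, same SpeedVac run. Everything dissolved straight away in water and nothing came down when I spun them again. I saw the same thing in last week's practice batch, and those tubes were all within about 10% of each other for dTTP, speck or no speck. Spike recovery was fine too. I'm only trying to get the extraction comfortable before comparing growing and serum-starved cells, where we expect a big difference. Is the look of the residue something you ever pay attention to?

Only in passing, and yours sound fine. A glassy smear and a tiny white speck are both normal. The speck is most likely a little salt, often from leftover PBS, that happened to crystallize as the tube dried. Everything redissolves, your spike recovery is good and dTTP agreed within about 10% regardless of appearance, so you already have the evidence that it doesn't matter here.

I'd take more notice of a pink residue, which suggests carried-over medium, or a bulky crust or material that won't dissolve. Otherwise, keep removing the last of the wash with a fine tip, take the tubes out once they're dry, and store them at minus 80 until you're ready to assay.

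For the real comparison, count a parallel dish for each condition, since the starved cultures will end up with fewer, smaller cells, and extract both groups together. Their dTTP may be near the bottom of your standard curve, so seed extra dishes for starvation in case you need to pool them. I'd go ahead with the extraction as it is.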